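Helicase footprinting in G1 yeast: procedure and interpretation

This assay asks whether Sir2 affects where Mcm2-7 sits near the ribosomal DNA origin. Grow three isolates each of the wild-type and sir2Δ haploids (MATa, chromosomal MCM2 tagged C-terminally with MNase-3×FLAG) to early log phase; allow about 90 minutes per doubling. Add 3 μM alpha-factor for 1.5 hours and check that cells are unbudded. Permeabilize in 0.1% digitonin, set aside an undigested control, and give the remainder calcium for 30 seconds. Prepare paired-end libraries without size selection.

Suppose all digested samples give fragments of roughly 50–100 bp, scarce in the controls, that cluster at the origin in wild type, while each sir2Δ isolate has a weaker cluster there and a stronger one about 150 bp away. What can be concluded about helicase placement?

Your fragments have the size expected of DNA protected by a loaded Mcm2-7 double hexamer, and their scarcity without calcium ties them to the tethered nuclease. The question is whether anything other than Sir2 could make the strains differ.

The fusion could impair Mcm2. However, Mcm2 is essential and the tagged copy is the only one in these haploids, so a 90-minute doubling time argues against a serious defect. Both strains also carry the same tag. To explain your result, it would have to create a discrete new position only when Sir2 is absent, while leaving the wild-type footprint at the origin. That is unlikely.

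The arrest deserves more attention. Losing Sir2 derepresses HMLα, so an otherwise ordinary MATa strain behaves like an a/α cell and ignores alpha-factor. You would then be comparing G1 cells with cycling cells, in which origin firing could change the relative peak heights. This failure would be obvious in your budding check, because roughly half or more of the mutant cells would still have buds. If they really were unbudded, the background presumably lacks functional HMLα and the concern is answered. Confirm that the mutant itself was scored, and if it was budded, delete HML in both strains and repeat.

With that check passed, you can conclude that Sir2 influences helicase placement in G1. In its absence, the Mcm2-7 signal is redistributed from the origin towards a site about 150 bp away. A difference in repeat number or overall digestion would mainly scale the signal, and would not readily produce this reciprocal change in all three isolates. The profile averages over many repeats and cells, so it does not show whether both sites are occupied on one repeat, or whether helicases slide after loading or are loaded at the new site.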